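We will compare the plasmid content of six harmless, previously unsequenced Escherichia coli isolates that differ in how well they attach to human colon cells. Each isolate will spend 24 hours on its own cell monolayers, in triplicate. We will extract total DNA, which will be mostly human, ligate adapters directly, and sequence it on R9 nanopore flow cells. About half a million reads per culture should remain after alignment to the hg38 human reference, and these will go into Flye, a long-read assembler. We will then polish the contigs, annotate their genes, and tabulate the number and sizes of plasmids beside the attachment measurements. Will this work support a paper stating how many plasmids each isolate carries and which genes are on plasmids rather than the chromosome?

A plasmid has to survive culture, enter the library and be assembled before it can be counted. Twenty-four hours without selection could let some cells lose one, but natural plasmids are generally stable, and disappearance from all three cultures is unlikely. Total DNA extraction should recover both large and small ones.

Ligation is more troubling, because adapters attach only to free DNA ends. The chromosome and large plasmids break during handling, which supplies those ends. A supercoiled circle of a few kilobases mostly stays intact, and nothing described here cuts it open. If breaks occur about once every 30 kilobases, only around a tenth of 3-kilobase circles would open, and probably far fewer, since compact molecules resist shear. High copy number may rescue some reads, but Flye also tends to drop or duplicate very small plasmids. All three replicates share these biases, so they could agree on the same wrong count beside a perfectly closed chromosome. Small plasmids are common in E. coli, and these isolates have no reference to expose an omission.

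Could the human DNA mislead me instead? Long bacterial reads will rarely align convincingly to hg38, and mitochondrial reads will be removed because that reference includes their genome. But what else stays behind? Human repeats missing from hg38 will remain, along with reads too noisy to map. Because human DNA dominates the extract, even a small escaping share could outnumber the bacterial reads. I therefore cannot treat half a million reads as bacterial depth, and collapsed tandem repeats could supply the same false circles in all three replicates.

Would annotation put that right? It might flag a circle without bacterial genes, but it cannot repair a broken assembly. Reasoning only lets me suspect such damage. Experimental evidence, still limited, is what suggests that these unfiltered leftovers can yield false plasmids and leave real ones entangled with the chromosome. Assembling one sample with and without positive selection of bacterial reads would show whether that happens here.

As planned, I would trust neither the counts nor the gene locations, although the extent of the errors is uncertain. I would assemble long reads from a pure culture of each isolate, which removes the human material, and use a transposase library so that small intact circles are opened too.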